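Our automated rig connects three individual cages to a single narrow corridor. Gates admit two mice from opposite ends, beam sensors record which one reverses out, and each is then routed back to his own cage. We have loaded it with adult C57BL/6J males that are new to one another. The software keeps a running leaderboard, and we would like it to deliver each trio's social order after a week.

A corridor contest can reveal an existing relationship, but it seems to do little to create one. This rig is a tube test with gates, and no mouse ever enters another's territory. Expect its leaderboard to keep reshuffling through the week.

It follows that relationships should be established before logging begins. Under dim red light, place each male in each rival's home cage for 30 to 60 minutes. A trio needs six visits.

Those visits also provide an independent prediction. Divide a male's defensive time by the combined defensive time of both opponents. The one with the greater fraction should finish lower, which attack counts and weight among matched animals will not reliably tell you.

Now program two daily round robins, the second reversed, for seven days or more. Real relationships produce streaks, so count each pair's repeated outcomes, resetting to zero on reversal and capping at three. Compare the counts with simulated coin tosses, and require an unchanged order across four round robins. Findings elsewhere are mixed, so verify the benefit against corridor-only trios tested for equally long.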